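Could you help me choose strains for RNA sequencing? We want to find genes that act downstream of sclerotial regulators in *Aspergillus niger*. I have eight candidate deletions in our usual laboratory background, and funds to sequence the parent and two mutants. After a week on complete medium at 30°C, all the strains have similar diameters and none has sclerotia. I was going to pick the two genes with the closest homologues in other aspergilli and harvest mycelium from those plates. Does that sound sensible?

Hold the sequencing until you have seen the parent make sclerotia. This background forms essentially none on ordinary media, so your plates cannot identify defective mutants, and their RNA could miss the programme you want to study. You can induce the trait and choose by phenotype.

1. Make malt extract agar with 30 g malt extract, 5 g mycological peptone and 15 g agar per litre, including 10 mL Triton X-100 (1% v/v). Do not use your complete medium as the base, because induction fails on it and on minimal medium.
2. Pour matching plates without detergent. These reveal mutants that form sclerotia unprompted and provide your diameter and conidial yield measurements.
3. Spread about 25–100 conidia per 9 cm plate. For easy counting, use 100 µL at 250 conidia/mL.
4. Incubate at 30°C with consistent lighting. Darkness is reasonable, though not proven necessary.
5. On day 6, inspect colony margins under a stereomicroscope. Divide the sclerotia on well-separated colonies by the number of those colonies. Note colony density, the fraction bearing sclerotia and colony size on Triton.
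6. Look again on day 14 to separate slow mutants from blocked ones.
7. Do about three independent runs, each with the parent on the same medium batch, and compare within runs. The evidence for the assay is qualitative, so use your parent to estimate normal counts and scatter.
8. If the parent stays bare, try 0, 0.05, 0.1, 0.5 and 1% Triton and a second base, such as potato dextrose agar, before interpreting any mutant.

Choose two mutants that differ consistently from the responding parent yet grow adequately on Triton. A strain stunted by detergent may give you mostly a stress profile. Collect RNA from the parent and both mutants with and without Triton, and describe the resulting genes as candidates associated with Triton-induced sclerotium formation.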